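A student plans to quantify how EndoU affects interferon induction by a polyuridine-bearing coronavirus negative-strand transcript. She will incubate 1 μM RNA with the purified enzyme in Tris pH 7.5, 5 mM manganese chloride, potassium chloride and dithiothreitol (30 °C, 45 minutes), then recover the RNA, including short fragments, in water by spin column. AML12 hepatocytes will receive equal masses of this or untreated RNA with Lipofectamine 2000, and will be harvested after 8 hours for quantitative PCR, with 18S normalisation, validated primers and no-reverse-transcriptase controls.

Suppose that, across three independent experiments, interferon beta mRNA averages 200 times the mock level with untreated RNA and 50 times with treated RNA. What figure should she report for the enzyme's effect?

Following the RNA into the reaction, I first wonder whether manganese could cut it without the enzyme. Metal-assisted hydrolysis is real, but it would have to destroy much of the stimulatory RNA to explain this drop. At pH 7.5 and 30 °C for 45 minutes, I expect only minor damage.

Next comes the column. Could manganese travel with the RNA and alter the cells' response? Washing should remove nearly all of it, and the remainder is diluted into culture medium. Manganese also tends to enhance interferon signalling through cGAS and STING, so carryover is a poor explanation for a decrease. A buffer-only incubation would be a useful confirmation, but I would expect it to resemble untreated RNA.

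Could the cleavage products be left behind? Short fragments are recovered and equal masses are transfected, so simple RNA loss should not account for the difference. The cells receive essentially the same material in cut form, and both responses remain well above mock.

She should report a fourfold reduction, or about 75%, in interferon beta mRNA induction at 8 hours after EndoU treatment of this RNA, from 200 to 50 times mock. Subtracting the mock baseline gives practically the same figure.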